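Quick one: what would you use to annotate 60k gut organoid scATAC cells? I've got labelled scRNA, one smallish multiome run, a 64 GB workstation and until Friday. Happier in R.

I'd use Seurat v5 bridge integration with Signac. It uses your multiome to connect RNA labels to ATAC profiles, and 60k cells should fit in 64 GB if you avoid parallel workers.

1. Filter the ATAC cells, starting at roughly 1,000 to 3,000 fragments minimum and a Signac TSS enrichment above 2 to 3, then adjusting to your distributions. Remove doublets per sample with scDblFinder.
2. Label the multiome RNA from your reference to check that it covers the expected populations. I'd want around 50 cells or more per type, since missing types get assigned to their neighbours.
3. Run GeneActivity on the query and multiome, using the same genome build and annotation, and use this as their ATAC assay. Pooling by gene reduces sparsity and can transfer labels better than peaks, even with a bridge. This is slow, so start it tonight and save the result.
4. Normalize both RNA datasets the same way, for example with SCTransform, and run PCA on the reference. Run RunTFIDF on both gene activity assays and RunSVD on the multiome's.
5. Run PrepareBridgeReference, FindBridgeTransferAnchors and MapQuery. Start with PCs 1 to 30 and LSI components 2 to 30, since the first usually tracks depth. Try 5,000 cells first, then map by sample if memory is tight.
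6. Compare the labels with independent ATAC clusters and accessibility at markers such as LGR5 (stem), FABP1 (enterocyte), MUC2 (goblet) and CHGA (enteroendocrine). Give cells scoring below about 0.5 a broader label or leave them unassigned.

Peaks could still win in organoids, so compare both on held-out multiome cells if time allows. To use peaks, count the query fragments against the multiome peaks with FeatureMatrix.

Expect stem and transit-amplifying cells to blur, because cell cycle separates them much better in RNA than in chromatin. Merging them is reasonable.

If the multiome has only a few hundred good cells or misses whole lineages, use GeneActivity followed by FindTransferAnchors with CCA and TransferData. That needs no bridge and usually recovers broad types. ArchR is the better choice if memory remains a problem, as it works from disk. If mapping still looks poor by Thursday, annotate the ATAC clusters by hand from markers.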